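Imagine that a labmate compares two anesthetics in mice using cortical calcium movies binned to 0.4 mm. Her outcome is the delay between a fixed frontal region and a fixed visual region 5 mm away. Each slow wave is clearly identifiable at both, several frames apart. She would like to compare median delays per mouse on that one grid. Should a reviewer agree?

Yes. Pixel spacing becomes a concern when local speed is calculated from arrival-time gradients between neighboring pixels. There, coarsening can make waves look more planar and reverse the order of conditions, which calls for stepwise downsampling. Her outcome is the travel time of clearly identified waves between two fixed, distant regions. No local gradient enters it, and the separation stays at 5 mm whatever the binning. She should run the comparison as planned and report it as a frontal-to-visual delay.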